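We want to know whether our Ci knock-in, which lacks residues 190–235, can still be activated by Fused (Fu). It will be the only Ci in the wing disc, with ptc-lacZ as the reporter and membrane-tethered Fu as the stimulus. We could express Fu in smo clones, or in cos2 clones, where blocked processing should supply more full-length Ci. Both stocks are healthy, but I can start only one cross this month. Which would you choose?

The second option buys signal by taking a piece out of the pathway under test. That is a fair trade only if the piece has no bearing on how your particular protein responds. A mutant can rely on help that the normal protein manages without, so the boosted assay may work for the control and still mislead you about the mutant.

Your deletion covers S218, one of the Fu sites. In cos2 clones you would probably see no increase, and might declare that Fu cannot activate a protein that responds well in cells with Cos2.

When Cos2 is absent, Fu strongly stimulates Ci with all its sites, but does not stimulate variants that have lost a cluster, and often inhibits them. This includes hyperactive deletions that otherwise respond vigorously. The evidence is still slim, and the inhibition has no established cause.

Start with the smo clones. Measure them with and without Fu, include dose-matched wild type, and divide clone intensity by the anterior-posterior border intensity of wild-type discs from the same experiment. Add smo cos2 clones later as a separate question. If the response in smo clones is weak, compare the variant's border signal with and without Fu kinase activity before calling it unresponsive.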